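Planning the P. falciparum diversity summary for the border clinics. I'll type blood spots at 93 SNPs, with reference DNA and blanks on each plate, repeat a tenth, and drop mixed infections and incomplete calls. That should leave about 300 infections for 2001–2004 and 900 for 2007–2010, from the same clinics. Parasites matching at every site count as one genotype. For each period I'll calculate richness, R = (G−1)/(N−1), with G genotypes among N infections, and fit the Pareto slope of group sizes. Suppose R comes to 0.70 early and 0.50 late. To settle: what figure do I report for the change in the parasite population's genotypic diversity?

These values imply about 210 genotypes early and 450 late. Could tripling the sample lower R by itself? Yes, because larger samples increasingly repeat genotypes already seen. For example, 450 pairs give R = 0.50, yet drawing 300 of those infections yields about 250 genotypes and R of roughly 0.83. Even the direction of change is therefore unsettled. The Pareto slope also shifts as groups grow with sampling.

I'll repeatedly subsample the late period to 300, matching clinic proportions, and recalculate both indices. I won't report a 29% fall. The figure to report is the difference between 0.70 and the subsampled late R, with its uncertainty.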